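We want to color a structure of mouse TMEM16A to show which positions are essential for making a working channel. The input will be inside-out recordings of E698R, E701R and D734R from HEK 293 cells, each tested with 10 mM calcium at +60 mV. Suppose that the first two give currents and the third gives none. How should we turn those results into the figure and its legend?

A patch current arises only when channels are in the membrane, are able to conduct, and are opened by the ion you supply. A flat trace can reflect failure at any of those stages, and calcium-site mutations interfere directly with the last. E698R and E701R lose a thousandfold or more in calcium sensitivity, but high calcium still opens them. D734R gives nothing at 10 mM, although its channels are present and open robustly in millimolar cadmium. This holds despite cadmium being about three orders of magnitude weaker than calcium on wildtype.

Add one recording before you assign colors. Deliver 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES (pH 7.2, no EGTA or other chelator) to the inner face of D734R patches at +60 mV. Verify washout, and verify that untransfected membranes give no such current.

Then color the positions by loss of calcium activation, wording that covers both binding and gating defects. Mark D734R as the most severe of the three, and use the legend to say that it still forms a working channel.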